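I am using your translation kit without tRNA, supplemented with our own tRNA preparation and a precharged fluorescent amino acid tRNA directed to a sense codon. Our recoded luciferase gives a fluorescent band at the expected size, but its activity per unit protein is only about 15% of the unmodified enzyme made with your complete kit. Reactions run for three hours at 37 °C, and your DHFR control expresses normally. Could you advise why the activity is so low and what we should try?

The likeliest cause is the fluorescent residue itself. A bulky dye can enter at every occurrence of the chosen codon, and one buried substitution can cripple luciferase. Keep that codon at a single exposed or N-terminal position, and try a smaller dye if necessary.

Next is your tRNA preparation, since unbalanced or undermodified tRNAs can cause substitutions and misfolding without shifting the band. A normal DHFR band doesn't exclude this. Refold any transcripts, check that every codon has a reader, and titrate magnesium in 1 to 2 mM steps. Less likely, recoding has introduced a mutation or disturbed folding, so sequence the template.

To separate these, run the original and recoded templates with both the kit's tRNA and yours, without dye, supplying the natural amino acid and a tRNA for the reassigned codon. If all four have similar specific activity, the label is responsible. Otherwise, the loss will follow the tRNA or template. Quantify full-length protein by western blot throughout, since fluorescence depends on labelling level.

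If this is firefly luciferase, also try 25 to 30 °C for 90 minutes, with a matched reference. It is unstable at 37 °C, and precharged tRNA is largely spent early, so your labelled enzyme may spend hours simply losing activity. If no internal site works, put the labelled codon in a short N-terminal extension.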